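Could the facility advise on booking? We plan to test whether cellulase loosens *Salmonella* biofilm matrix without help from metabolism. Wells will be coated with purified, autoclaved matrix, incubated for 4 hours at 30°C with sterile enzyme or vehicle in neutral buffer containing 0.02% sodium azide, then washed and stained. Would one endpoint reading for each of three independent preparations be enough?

That depends on whether your no-metabolism condition relies on an inhibitor, since restrained machinery can still respond. Fibroblasts whose damage regulator p53 is inhibited can still induce its targets, probably because enough escapes restraint. Living *Salmonella* biofilms may likewise stay responsive in preservative azide, which could make cell-driven dispersal look direct. They need about 6% for 2 hours, a 0.5–10% luminescence time course, and biomass and washout controls.

Your autoclaved matrix contains no living cells, so there is no metabolism left to suppress, and any loss relative to vehicle is independent of it. Keep the azide at 0.02% and book three short endpoint slots.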